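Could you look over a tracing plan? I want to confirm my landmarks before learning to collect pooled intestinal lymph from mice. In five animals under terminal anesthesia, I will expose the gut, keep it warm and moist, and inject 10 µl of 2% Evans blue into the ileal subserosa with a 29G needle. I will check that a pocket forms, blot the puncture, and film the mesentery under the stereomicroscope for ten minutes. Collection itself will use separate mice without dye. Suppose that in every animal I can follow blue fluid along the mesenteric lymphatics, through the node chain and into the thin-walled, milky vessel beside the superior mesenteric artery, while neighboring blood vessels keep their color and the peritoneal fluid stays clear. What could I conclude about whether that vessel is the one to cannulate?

Evans blue binds to albumin in tissue fluid, and that complex enters lymphatics much more readily than blood capillaries. The main way to be fooled is to put dye somewhere other than the tissue, which is easy in a gut wall as thin as a mouse's. A visible pocket argues against injection into the lumen, and unchanged neighboring blood vessels argue against entry into a vein. Leaked dye could stain a vessel from outside, but clear peritoneal fluid and a filmed blue front advancing along a continuous route would exclude that.

Ten microliters is a substantial volume for that wall, so local pressure may speed the flow, while anesthesia and exposure may slow it. Those effects would matter if you were measuring transit time. They would not create a channel through the nodes to a vessel some distance away. Nor can the dye or injection injury alter your samples, since you will collect from other mice.

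Does an ileal injection identify a vessel that carries pooled lymph? Strictly, it traces only the drainage of the injected patch. But you would have followed that drainage through the node chain, where lymph from different intestinal segments converges, and into a vessel lying where the main mesenteric duct should lie. Its milkiness is separate evidence that it carries absorbed intestinal fat. Some animals have an accessory channel, so you could not claim that one cannula captures all intestinal lymph, but a pooled sample does not require that.

The landmarks also have to work without dye. Position beside the artery, a thin wall and milky contents will all be available in similarly fed mice, and your films will show how the vessel looks before it turns blue. The same route in five of five animals is enough for that purpose, and further tracing would spend mice for little gain.

You could conclude with high confidence that this is the efferent mesenteric lymph duct and the right vessel to cannulate. I would do the tracing unchanged.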